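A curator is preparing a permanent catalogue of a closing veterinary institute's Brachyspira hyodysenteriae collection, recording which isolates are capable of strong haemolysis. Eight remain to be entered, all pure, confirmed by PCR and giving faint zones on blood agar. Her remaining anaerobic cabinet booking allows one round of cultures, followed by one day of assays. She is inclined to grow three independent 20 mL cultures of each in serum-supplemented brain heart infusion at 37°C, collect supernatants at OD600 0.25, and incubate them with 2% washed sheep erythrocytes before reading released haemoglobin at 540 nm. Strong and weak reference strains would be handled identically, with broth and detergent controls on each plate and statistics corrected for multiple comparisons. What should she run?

A permanent record of what an isolate is capable of needs conditions that give it a fair chance to perform. All eight already look faint on agar, and a weak result from one early harvest could simply repeat that observation. At OD600 0.25, there are relatively few cells and they have had little time to release haemolysin, so a late producer could be misclassified. Waiting for a single very late harvest is also risky, because activity may decay after growth stops.

The medium may impose its own ceiling. The haemolytic activity of this organism depends on a carrier for good recovery in solution, and yeast RNA core can raise the yield considerably. Serum probably serves that purpose in part, but it may suffice for the strong reference while leaving another isolate well below its potential. Whether any of these eight behaves that way is uncertain, but there will be no second round in which to find out.

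Contamination and misidentification are already addressed by purity and PCR. The broth and detergent controls cover medium colour and complete lysis, and three cultures should resolve a large difference. Statistical correction, however, cannot recover activity that was never in the tube.

She should split each 20 mL culture at inoculation, supplementing one half with RNA core, or yeast sodium ribonucleate if that is what she can obtain, and treating references and broth blanks alike. From each half she should take small samples at OD600 0.25, in late exponential growth and in early stationary phase, freezing the cleared supernatants at −80°C for a single thaw on assay day. The resulting 180 samples fit on a few plates. Isolates that reproducibly approach the strong reference, where it is clearly separated from the weak one, should be entered as capable with the conditions stated, and the remainder as weak under the conditions tested.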